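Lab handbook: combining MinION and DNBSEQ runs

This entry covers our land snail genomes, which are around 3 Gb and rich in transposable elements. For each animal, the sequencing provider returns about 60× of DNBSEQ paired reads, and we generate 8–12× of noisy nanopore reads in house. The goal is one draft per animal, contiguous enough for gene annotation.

1. Assemble unscaffolded short-read contigs and plot depth against length. Long contigs reveal the single-copy band, which the provider's coverage figure usually overstates.

2. **Keep only contigs above 300 bp and within roughly 0.5–1.5 times the band's centre.** DBG2OLC uses contigs to anchor overlaps. Collapsed repeats connect unrelated reads, while erroneous or tiny contigs anchor poorly, so keeping everything can shorten and fragment the draft.

3. Try a lower floor for wild snails, because heterozygous sequence can sit at half depth.

4. Accept losing most contigs, even around 40% of bases. The nanopore reads can restore that sequence.

5. Run DBG2OLC with reads of at least 1 kb and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Set `LD 0` after changing contigs, since earlier compressed reads become invalid.

6. Compare N50 and total length against an otherwise identical unfiltered run, as the benefit is not widely tested.

7. Build consensus with the same contigs, polish with short reads, and check BUSCO and read mapping, because misassembly can flatter size statistics.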